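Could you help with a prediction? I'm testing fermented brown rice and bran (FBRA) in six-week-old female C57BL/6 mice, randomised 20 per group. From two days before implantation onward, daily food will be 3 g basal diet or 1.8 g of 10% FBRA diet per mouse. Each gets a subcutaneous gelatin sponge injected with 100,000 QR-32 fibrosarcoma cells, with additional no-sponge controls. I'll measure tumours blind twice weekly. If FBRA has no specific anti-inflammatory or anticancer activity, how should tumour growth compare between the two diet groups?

The first thing I notice is that the rations differ: 1.8 g is 40% less than 3 g. A young female C57BL/6 mouse eats roughly 2.5 to 3.5 g daily, so the controls are close to freely fed while the FBRA mice will run out each day. At roughly 3.6 kcal/g, that is about 11 kcal against 6.5. Could the supplement close the gap? It amounts to only 0.18 g, and even pure fat in its place would add just 1 kcal or so. If controls ate only 2.5 g, the restriction would still be nearly 30%.

That is enough to stall growth or cause weight loss, lower insulin and IGF-1, and raise corticosterone, and restriction on this scale commonly slows transplanted tumours. It matters especially here because QR-32 cells usually regress on their own and depend on sponge-induced inflammation to grow progressively. Underfeeding can dampen that inflammation, mimicking the very action proposed for FBRA. The no-sponge controls won't separate the two, since they should develop few tumours on either diet.

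I wonder whether two days is too short a lead for this to matter. But a mouse depletes its liver glycogen within about a day without food, and hormonal responses to underfeeding begin within days. They will overlap the early inflammatory influx and continue through the weeks of tumour growth.

So even with no specific FBRA activity, I expect slower growth and smaller tumours in the FBRA group, probably with later onset and fewer takes, although I can't put a reliable size on the gap. To test FBRA itself, I'd give both groups equal amounts of energy-matched diets and track intake and body weight. If the 1.8 g ration must stay, I'd add a basal group fed the same calories on the same schedule and use that as the comparator.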